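Dear student,

A bacterium with a badly weakened sensor kinase can control its luminescent reporter just as well as a healthy one. The leftover enzyme activity is enough for the whole response, so an important residue seems dispensable until someone measures the purified protein's reaction rate.

Membrane researchers meet something similar when they test attachment to lipid rafts. Even feeble attachment survives ice-cold detergent, and even strong attachment fails at body temperature. An intermediate temperature separates them. In each case, the customary test cannot tell barely enough from plenty. Now consider your proposal.

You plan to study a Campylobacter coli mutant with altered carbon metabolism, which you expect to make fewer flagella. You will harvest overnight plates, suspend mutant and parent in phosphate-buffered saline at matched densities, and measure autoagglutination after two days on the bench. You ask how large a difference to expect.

You would be giving a weakened system one generous chance to succeed. If success takes only a fraction of normal capacity, much can disappear unnoticed. Your remaining flagella resemble the leftover kinase activity, and two days in saline may be as forgiving as cold detergent. I suspect you will see little difference, and might wrongly dismiss your hypothesis.

The adjustment here comes from experience with C. jejuni. In that species, Mueller-Hinton broth with 0.002% Tween-20 can uncover a partial defect missed in saline and plain broth. The detergent may weaken adhesion, though this is untested, and I cannot promise that it works in C. coli.

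Try all three media, using 5 mL at OD600 1.0 and including an aflagellate control. The detergent tubes each need 10 µL of 1% Tween-20. Count flagella by electron microscopy to see which medium reflects them, and take your main reading at 24 hours, since the difference may be gone by 48.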